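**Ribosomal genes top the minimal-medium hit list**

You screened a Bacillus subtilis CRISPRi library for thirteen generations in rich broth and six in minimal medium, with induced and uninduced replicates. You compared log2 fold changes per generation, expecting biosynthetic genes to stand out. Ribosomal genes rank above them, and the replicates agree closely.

**Likely cause:** Depletion plateaus, so division exaggerates costs in the shorter screen. Plot the screens against each other and look for curvature.

**Fix:** Calculate doublings, n = m + log2((x + 0.5)/b), from culture generations (m) and induced (x) and mean uninduced (b) counts per million. Align all induced samples together by cyclic LOESS to get n*. Rebuild counts as b × 2^(n* − m), restore read totals and round. Test `~ condition * exposure` in DESeq2, replacing generations with an induction indicator if the corrected slope is near one. This lightly tested correction can hide global effects, so verify hits individually.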